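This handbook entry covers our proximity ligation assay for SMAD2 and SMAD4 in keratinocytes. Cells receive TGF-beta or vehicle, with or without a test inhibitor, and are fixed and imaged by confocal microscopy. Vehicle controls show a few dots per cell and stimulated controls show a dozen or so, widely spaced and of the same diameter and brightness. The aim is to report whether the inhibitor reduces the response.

1. Count dots per cell as usual. Counts can mislead when clustering enlarges dots without adding any, but ours stay sparse and constant in size, so number captures the response.
2. Apply one threshold, set from single-antibody controls, to samples processed together, so that detection is comparable.
3. Compare the stimulated increase with and without inhibitor across independent experiments, because staining varies between runs.
4. Glance at each run's controls to confirm that they look as described. Labs report mixed behavior for clustering pairs, so local controls are the best guide.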